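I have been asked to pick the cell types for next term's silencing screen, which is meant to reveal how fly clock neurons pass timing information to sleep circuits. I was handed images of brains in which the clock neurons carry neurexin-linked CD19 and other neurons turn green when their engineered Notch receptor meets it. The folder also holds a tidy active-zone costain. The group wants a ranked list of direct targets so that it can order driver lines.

My ranking depends on green meaning connected, and the costain does not establish that. Neurexin fusions can be enriched at active zones and still label non-partners, probably through residual ligand at nonsynaptic contacts. I could spend a term silencing bystanders. Nor can I pick a replacement by eye, since syndecan fusions also appear along axons yet can trace selectively.

First, I will get synaptobrevin and syndecan ligands, with CD19's extracellular domain after the transmembrane segment of the former or at the amino terminus of the latter. I will pair them with a receptor carrying neuroligin's intracellular domain.

Second, I need a place where mistakes are recognizable. I will express each ligand, including our current one, in one olfactory receptor neuron class. The receptor goes in projection neurons across many glomeruli, with a membrane-bound reporter, so local interneurons cannot hide the dendrites.

Third comes the deciding count: labeled uniglomerular neurons with dendrites outside the donor glomerulus. Any ligand exceeding driverless background is out. Multiglomerular neurons get a separate tally.

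Fourth, I will compare correct labeling with known cell numbers. Even a specific ligand can miss a whole group, so I will stain for tagged receptor before interpreting gaps.

Fifth, I will compare one ligand copy with two. The higher dose can expose missed partners, but it needs its own specificity count.

Sixth, I will run both ligands, if they pass, in the clock neurons and record the fraction of hemispheres showing each target. I expect synaptobrevin to be steadier here, because syndecan can collect in cell bodies, reveal fewer targets and label the donors themselves.

The specificity evidence covers only a few glomeruli, and other labs' experience is mixed, so I must also check known non-partners of the clock neurons. Then I can rank reproducible targets, calling them candidates pending electron microscopy or paired recordings.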